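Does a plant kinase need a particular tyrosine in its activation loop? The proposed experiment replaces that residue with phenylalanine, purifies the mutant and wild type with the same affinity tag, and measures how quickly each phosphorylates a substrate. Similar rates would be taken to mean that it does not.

A measured rate is background plus enzyme amount times that preparation's specific activity. Equimolar, linear reactions therefore give relative activity as (mutant − kinase-dead)/(wild type − kinase-dead).

Attributing this ratio to the residue assumes that construct effects cancel. For Arabidopsis SnRK2.6 Y182F, the answer changes, for unknown reasons: its MBP fusion works and its GST fusion barely does, though both wild-type fusions work.

So check your kinase's ratio under both tags on one gel, repeating with fresh preparations. Treat a mutant with conflicting ratios as impaired, and require rescue of null plants before declaring the residue dispensable.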